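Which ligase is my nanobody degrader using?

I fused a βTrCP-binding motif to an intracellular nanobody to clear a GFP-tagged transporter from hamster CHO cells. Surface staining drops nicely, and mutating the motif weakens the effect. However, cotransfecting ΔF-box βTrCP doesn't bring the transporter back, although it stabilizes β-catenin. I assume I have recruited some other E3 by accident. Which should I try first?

Keep βTrCP on your list and knock out both of its paralogs together. The ΔF-box protein can stabilize a control while failing, at any dose you try, to rescue a target that needs βTrCP. The evidence for this is narrow, so check it genetically in your CHO cells.

Score each condition as staining without degrader divided by staining with it. Rescue by both MLN4924 and dominant-negative Cullin1 points to an SCF ligase. Next, disrupt βTrCP1 and βTrCP2 with CRISPR, sequence all alleles, and make a separate stable add-back for each. Your fusion could favor one, as HIV-1 Vpu favors βTrCP2. Dependence means the score drops toward one and rebounds with the right paralog.

Run your motif mutant alongside throughout. Its disadvantage should disappear in the knockout and reappear on restoration, unless the mutation also costs it another binding partner.

Vary transporter expression and include an insensitive protein. Look for another E3 if clearance survives in a verified knockout where a known dependent target is rescued.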